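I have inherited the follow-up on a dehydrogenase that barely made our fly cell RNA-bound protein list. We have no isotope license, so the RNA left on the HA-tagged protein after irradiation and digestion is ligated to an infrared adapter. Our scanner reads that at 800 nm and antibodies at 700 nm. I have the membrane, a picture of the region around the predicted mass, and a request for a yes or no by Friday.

First I must overlay both channels along the full lanes, scanning deeply for faint HA bands, because a scarce form outside that picture could carry the RNA. Each match gets its own ratio of background-corrected adapter signal to unsaturated HA signal, checked against unirradiated and untagged controls.

Seeing a form without UV won't tell me it existed in cells. Before calling it a subpopulation, particularly a smaller one, I'll rule out lysate proteolysis using a time course, inhibitors and HA at the other terminus. Ligation efficiency varies too, so a dark main band cannot justify a no.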